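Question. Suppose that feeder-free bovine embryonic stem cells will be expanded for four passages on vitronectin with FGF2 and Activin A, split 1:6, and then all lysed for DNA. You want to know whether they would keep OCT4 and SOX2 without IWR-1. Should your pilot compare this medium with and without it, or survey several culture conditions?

Model answer. Testing in one simplified setting can hide a requirement that emerges only under pressure. Well-fed hamsters, for instance, may show no torpor in a short cold study, because the trigger of hunger is missing. Likewise, IWR-1 can seem unnecessary on vitronectin, yet be needed on feeders, which probably supply the WNT signal it opposes.

That misleads only if the conclusion travels to conditions containing the pressure. These cells end in lysis, having met neither feeders nor a WNT activator.

Choose the simple comparison. Grow cells with and without 2.5 µM IWR-1 for four passages. Laboratories report mixed results, so let your own growth records and OCT4 and SOX2 staining decide.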